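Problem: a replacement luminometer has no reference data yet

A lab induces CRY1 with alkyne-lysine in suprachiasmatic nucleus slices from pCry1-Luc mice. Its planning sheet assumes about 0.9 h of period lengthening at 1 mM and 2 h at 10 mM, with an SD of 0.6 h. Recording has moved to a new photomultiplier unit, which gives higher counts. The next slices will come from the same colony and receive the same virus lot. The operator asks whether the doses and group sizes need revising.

These records arise when the clock drives luciferase production and a detector counts the resulting light. Brightness depends partly on the detector, but the spacing of the peaks is set by the tissue.

Earlier effect sizes can mislead when a lab changes to a line whose reporter alters the clock differently. In PER2::Luc mice, a binding partner of CRY1 is a fusion protein. Limited evidence suggests that moving from that line to pCry1-Luc can roughly double high-dose lengthening and make a seemingly inactive dose effective.

Here, both the old and the new slices are pCry1-Luc from one colony. PER2 is native throughout, so the planning sheet applies as written. Proceed in the normal way.

1. Check dark counts and chamber temperature, and make sure that the brightest slices do not saturate the detector. Higher counts alone do not imply greater sensitivity to CRY1.

2. Keep the doses and the expected effects of 0.9 and 2 h. No upward correction or comparison of mouse lines is needed.

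3. Calculate group size from the smaller effect. For two tests against vehicle at 80% power, n ≈ 19 × (SD/effect)² + 1. Entering 0.6 and 0.9 h gives 10 slices per group after rounding up.

4. Keep the usual allowance of about 25% at 10 mM, making 13 slices, because strong induction can damp this reporter until its period is unmeasurable. Report any slices excluded.

5. Record vehicle and treated slices together. Fit several cycles before and after dosing with the existing analysis settings, and compare each group's change in period with that of vehicle.

6. Wash out the inducer and confirm that the period recovers.

After the first run, compare the observed SD with the planning value and update the sheet if necessary.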